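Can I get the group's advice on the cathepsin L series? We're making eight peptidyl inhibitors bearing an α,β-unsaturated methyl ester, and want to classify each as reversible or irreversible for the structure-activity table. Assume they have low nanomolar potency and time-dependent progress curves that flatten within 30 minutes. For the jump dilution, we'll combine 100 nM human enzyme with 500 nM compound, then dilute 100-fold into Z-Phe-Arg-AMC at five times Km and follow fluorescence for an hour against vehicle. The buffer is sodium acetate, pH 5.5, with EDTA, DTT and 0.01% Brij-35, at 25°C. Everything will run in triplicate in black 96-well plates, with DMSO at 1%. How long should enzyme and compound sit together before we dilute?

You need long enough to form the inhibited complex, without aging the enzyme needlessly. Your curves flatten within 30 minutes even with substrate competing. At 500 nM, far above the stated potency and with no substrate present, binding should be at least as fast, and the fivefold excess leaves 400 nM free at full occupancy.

Your table, though, depends on what happens after the site is filled. The excess speeds binding, but once every enzyme molecule holds a compound, more compound cannot hurry the chemistry within that complex. An unsaturated methyl ester is a weak electrophile, so you cannot assume that permanent attachment keeps pace with binding. If the rate varies across your series, one early dilution could sort fast reactors from slow ones while appearing to sort irreversible from reversible.

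No calculation from potency will tell you whether that step takes minutes or hours. The few measurements available for cathepsin L indicate that it can be either. Some such esters are irreversible within an hour, while close relatives that also inhibit promptly need an overnight wait.

Set up enough of each mixture to dilute one portion at 1 hour and another at 12 hours. Age a vehicle sample alongside for each time and use its initial rate as the reference, because cathepsin L loses activity on standing and a fresh control would exaggerate inactivation. Call a compound reversible only if substantial recovery persists unchanged. Treat recovery that fades toward zero as provisional slow inactivation, and no recovery at either time as irreversible over your observation period.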